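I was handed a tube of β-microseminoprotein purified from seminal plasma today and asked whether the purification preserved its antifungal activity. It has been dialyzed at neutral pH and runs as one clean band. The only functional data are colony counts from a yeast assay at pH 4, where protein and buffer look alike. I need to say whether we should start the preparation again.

I can't condemn it on those counts. This protein binds calcium, which blocks killing, and neutral dialysis may leave that inhibition in place. I'll premix the protein with equimolar EDTA and run it beside EDTA alone, untreated protein and buffer, all in replicate at pH 4 in low salt. After four hours at 37°C, I'll plate. The number I need is 100 × (1 − premix colonies / EDTA-only colonies), because EDTA might harm yeast by itself. If killing appears, I'll keep the preparation and note that it needs a chelator.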